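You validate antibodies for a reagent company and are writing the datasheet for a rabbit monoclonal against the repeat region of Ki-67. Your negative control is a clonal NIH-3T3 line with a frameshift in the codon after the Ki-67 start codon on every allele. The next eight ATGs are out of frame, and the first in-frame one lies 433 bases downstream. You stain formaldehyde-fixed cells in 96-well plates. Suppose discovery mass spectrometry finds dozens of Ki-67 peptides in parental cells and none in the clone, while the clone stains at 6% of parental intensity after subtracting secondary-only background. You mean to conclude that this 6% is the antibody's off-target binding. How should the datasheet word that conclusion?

The subtraction removes autofluorescence and secondary binding, so the remaining 6% depends on the primary antibody. Assigning it to other molecules requires that the clone contain essentially none of the epitope. Surviving wild-type alleles are excluded by the genotype, and parental contamination is unlikely in a verified clone. The less secure assumption is that a frameshift on every allele abolishes the protein.

A frameshift immediately after the start codon leaves almost the whole coding sequence intact. Ribosomes that terminate after a short reading frame can reinitiate, and others can scan past the first start. Eight out-of-frame ATGs should intercept most of them, but the observation requires only a few percent of normal protein. Initiation at a non-ATG codon or splicing around the lesion could also bypass those obstacles. Nonsense-mediated decay need not close these routes, since very early stops often escape it.

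A product starting 433 bases downstream would lack only about 145 residues of a protein roughly 3,000 long. It would retain the entire repeat region and the C-terminal chromatin-binding domain, so it could stain and localize much like normal Ki-67.

Mass spectrometry appears to exclude this, but discovery sampling has a detection floor. A roughly seventeenfold reduction could take dozens of identified peptides to none, particularly if they were of modest intensity originally. An antibody that may bind several repeats per molecule could still detect that amount. Cross-reactivity remains plausible, but both explanations predict these results.

The datasheet should not call the 6% off-target binding. Truncated Ki-67 is a real, though unproven, risk. Use: "Background-subtracted immunofluorescence was reduced by 94% in a Ki-67 frameshift NIH-3T3 clone in which discovery mass spectrometry detected no Ki-67 peptides. The residual signal may reflect low-level truncated Ki-67 or off-target binding."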